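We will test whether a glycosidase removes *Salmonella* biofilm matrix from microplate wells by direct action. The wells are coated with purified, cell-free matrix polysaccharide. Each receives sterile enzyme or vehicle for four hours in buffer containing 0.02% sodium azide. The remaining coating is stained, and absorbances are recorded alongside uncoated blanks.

These absorbances arise from dye bound to whatever coating survives treatment. In a living biofilm, loss could also reflect a cellular response, which preservative azide may fail to stop. Excluding that response would require titrating to much higher doses and checking recovery after washout. Our wells contain purified polysaccharide without cells, so there is no metabolism to suppress. We will keep the buffer unchanged, subtract blanks and report percent remaining as 100 × enzyme absorbance / vehicle absorbance. A reproducible decrease will indicate direct action on the coating.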